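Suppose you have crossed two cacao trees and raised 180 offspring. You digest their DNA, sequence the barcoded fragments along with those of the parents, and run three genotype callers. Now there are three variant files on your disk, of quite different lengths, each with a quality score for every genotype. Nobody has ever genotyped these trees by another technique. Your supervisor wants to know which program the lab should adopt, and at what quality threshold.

You might compare the segregating markers common to all three files. But think about a position where every tree is AA. Miscall three trees as heterozygous and you have invented a SNP, one your comparison never visits. Callers that tie at real markers can differ tenfold or more in these inventions, even under a severe quality filter. The evidence for that size is narrow and involves old software, so measure it in your own files.

Let inheritance be your reference. Discard bad samples, repeats and fixed alternative sites, and require calls in about 80% of trees after quality filtering. At every remaining site, calculate the heterozygote fraction and minor allele frequency.

Below 0.2 heterozygosity, assume AA×AA and count every call carrying the minor allele as wrong. That is the tally you were missing. Between 0.2 and 0.8, a frequency up to 0.37 means AA×Aa, so count minor homozygotes and inconsistent parents. A higher frequency means Aa×Aa, so count homozygous parents. Above 0.8, count homozygous offspring and heterozygous parents.

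Keep those tallies apart, repeat across thresholds, and compare programs where they deliver equally many calls in the two middle classes.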